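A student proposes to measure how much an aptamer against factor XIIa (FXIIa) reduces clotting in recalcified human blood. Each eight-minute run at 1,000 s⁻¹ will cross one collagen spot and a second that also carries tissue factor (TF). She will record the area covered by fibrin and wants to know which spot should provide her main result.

Fibrin removed equals baseline minus treated coverage, so it cannot exceed baseline. Collagen alone yields almost none, leaving little to remove. Collagen/TF yields more, partly through FXIIa, and the FXIIa blocker corn trypsin inhibitor (CTI) produces the larger absolute drop there. That spot is therefore no automatic negative control.

Since laboratories report differing outcomes, she should collect about three donors' blood with and without 40 µg/mL CTI and check that the drop on TF exceeds that on collagen, beyond replicate noise. Barring a contrary result, she should test her aptamer primarily on collagen/TF.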